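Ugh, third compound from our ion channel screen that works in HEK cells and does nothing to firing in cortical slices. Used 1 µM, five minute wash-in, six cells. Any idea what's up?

My first bet is that too little compound is reaching the cells. Five minutes at 1 µM can be plenty for a bare HEK cell, but in a slice rig, bath exchange takes up part of that time, and lipophilic screening hits stick to tubing and soak slowly into tissue. Three failures make the shared protocol the main suspect.

Take your best compound and apply it for 20 to 30 minutes at roughly 10 to 30 times its HEK half-maximal concentration, if solubility and selectivity allow. Perfuse at 2 to 3 mL/min, keep DMSO at or below 0.1%, and patch healthy cells about 30 to 50 µm deep. Interleave vehicle recordings, because firing drifts during long whole-cell experiments. If the cells won't last, preincubate slices for an hour and compare groups, keeping the compound in the bath.

The quickest way to locate the problem is to collect solution from the chamber and test it on your HEK cells. Lost activity points to adsorption, precipitation or a flow fault, so check the flow and use fresh dilutions, a glass reservoir and short PTFE lines. Also run an established modulator of the same channel through your slice protocol. If that doesn't change firing either, suspect the readout or cell type.

The readout is my second bet anyway, since spike counts can hide substantial changes in one conductance. Check your existing traces for shifts in rheobase, threshold, spike width, afterhyperpolarization and input resistance. Next time, include both near-threshold pulses and steps strong enough to approach depolarization block. If your hits are sodium channel activators, also try a synaptic stimulus set to evoke spikes on half of trials and held fixed through wash-in, since a small threshold shift may turn failures into spikes. Six cells will only reveal a fairly large effect, so aim for 10 to 15 across at least three animals.

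Finally, your neurons may express little of the target at this age, or the native channel may differ in species, auxiliary subunits or voltage-dependent state. If longer exposure fails, measure the target current in nucleated patches or dissociated neurons, where penetration isn't a barrier. I'd only drop a compound once it fails there too.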